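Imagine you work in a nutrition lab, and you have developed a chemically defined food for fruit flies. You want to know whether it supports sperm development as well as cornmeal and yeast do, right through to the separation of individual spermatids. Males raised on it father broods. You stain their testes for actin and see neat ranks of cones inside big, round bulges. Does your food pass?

You can't tell yet. You could see all that with half the cysts never separating, because the other half make the sperm, and cones can march along without doing their work. We don't know how common that is, so look. Put testis sections from several males on each diet under the electron microscope. Pick mature cysts, since young ones share cytoplasm anyway. Ask whether every spermatid has its own membrane. Then ask, separately, whether its excess cytoplasm is gone. Your food passes when both answers match the standard diet, within limits you set beforehand.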